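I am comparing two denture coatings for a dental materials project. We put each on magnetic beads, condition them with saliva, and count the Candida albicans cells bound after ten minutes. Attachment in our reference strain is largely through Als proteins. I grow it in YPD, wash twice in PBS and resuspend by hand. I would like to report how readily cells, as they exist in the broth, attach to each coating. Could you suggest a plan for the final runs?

First take out the PBS washes. Als proteins are activated by force, and in baker's yeast displaying Als5p, even one spin with careful resuspension can increase early attachment by around 70%. Your coatings may be meeting cells that your preparation made stickier.

Grow the strain in buffered synthetic medium that can double as the binding medium. Check density on a sample you then discard. Slowly transfer 1 mL of lightly swirled culture to each tube, add one bead per ten cells, and hold shaking to 170 rpm and ten minutes.

Vortexing does activate C. albicans, but the pelleting figure may not carry over. For each coating, therefore, compare untouched cells with cells spun and returned to their own medium, and with spun cells vortexed for a minute at 2,500 rpm. Use triplicates from two or more cultures, and report untouched binding as baseline.

If you must use PBS, first run both washes with the culture's own medium, and keep that procedure only if it reproduces never-centrifuged binding.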